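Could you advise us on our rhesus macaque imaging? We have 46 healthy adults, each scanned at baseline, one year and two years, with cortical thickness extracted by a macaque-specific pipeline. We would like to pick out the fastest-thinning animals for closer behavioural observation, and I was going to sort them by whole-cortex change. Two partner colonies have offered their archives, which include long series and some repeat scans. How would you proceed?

First establish whether that ordering would be dependable. In healthy human adults, averaging across the cortex shrinks true slope variance and error roughly alike, leaving the mean only about as reliable as a middling region, or a little better. That may not hold for macaques or your software, so measure both components.

Process all scans longitudinally. From each archive, take comparable animals with four or more scans spanning over four years. Adjust for nonlinear age trends, sex and scanner, fit each animal's slope in percent per year, and call the variance S.

Next, find rescans separated by days or weeks, since repeats under one anaesthetic can share errors. Halve the variance of their percentage differences to obtain E.

Reliability is S/(S + E/T), with T the sum of squared deviations of scan times from their mean, which is 2 for you. Calculate it for the mean and every region, then swap source colonies, as rankings from one dataset are fragile. If reliability is low throughout, extend follow-up before selecting animals.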